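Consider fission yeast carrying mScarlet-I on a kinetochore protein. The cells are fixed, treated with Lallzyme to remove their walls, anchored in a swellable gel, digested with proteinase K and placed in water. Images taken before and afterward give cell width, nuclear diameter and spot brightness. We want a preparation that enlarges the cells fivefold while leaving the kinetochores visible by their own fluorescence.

Keep protease inhibitors out of the wall digestion. The reason follows from how an expanded image forms.

A fixed cell follows the swelling gel only when enough protein connections are cut. Schematically, it needs W + K ≥ T, where W is cutting by Lallzyme's contaminating protease, K is cutting by proteinase K, and T is the requirement for uniform expansion.

To spare the tag, we make K small, using 3 U/ml of measured activity for 30 minutes at 37°C. Here K alone apparently falls below T. PMSF suppresses W, so cells expand poorly or unevenly.

Brightness, meanwhile, is the starting signal multiplied by the fraction surviving each step. We should therefore raise those fractions by means that still allow expansion. Omitting detergent before wall digestion avoids permeabilization losses and may limit protease access to the tag. Including 0.05% fresh glutathione during gelation reduces radical damage. Expect to keep roughly half the signal.

The role of W is inferred from thin evidence. Check it by comparing width and nuclear expansion with and without PMSF.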